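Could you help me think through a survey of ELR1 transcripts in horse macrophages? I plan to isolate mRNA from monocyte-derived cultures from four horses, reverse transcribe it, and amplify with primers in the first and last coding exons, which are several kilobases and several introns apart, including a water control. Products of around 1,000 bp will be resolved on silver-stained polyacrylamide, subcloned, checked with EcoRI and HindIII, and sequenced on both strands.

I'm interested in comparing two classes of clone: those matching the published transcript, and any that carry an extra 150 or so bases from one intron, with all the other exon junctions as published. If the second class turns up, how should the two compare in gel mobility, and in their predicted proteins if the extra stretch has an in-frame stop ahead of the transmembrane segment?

RT-PCR with primers in the first and last coding exons copies everything retained between them, so product length reflects splicing. Polyacrylamide separates these products mainly by size, with longer ones moving more slowly.

Intron sequence in a clone can raise the question of contaminating genomic DNA, which a water control would not reveal. Here, though, a genomic product would be several kilobases long and contain all the intervening introns. It could not account for a roughly 1,150 bp clone with every other junction correctly spliced. That structure identifies a product of spliced RNA.

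The second class should therefore run as a distinct, slower band, at about 1,150 bp if the published form gives 1,000 bp. A 15% difference is readily resolved on a suitable low-percentage gel. Sequencing will show whether the addition is an extended exon, a new exon from within the intron, or a retained short intron.

Despite its longer transcript, the variant predicts a shorter protein. It would match ELR1 up to the insertion, continue with any intron-encoded residues, and end at the new stop. The published form is a membrane-anchored receptor, whereas the variant would lack the transmembrane segment and cytoplasmic tail. With its signal peptide retained, it would be a candidate secreted, soluble ELR1 containing whatever ectodomain lies upstream of the insertion. Whether macrophages actually make and release it is a question for protein detection in their medium.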